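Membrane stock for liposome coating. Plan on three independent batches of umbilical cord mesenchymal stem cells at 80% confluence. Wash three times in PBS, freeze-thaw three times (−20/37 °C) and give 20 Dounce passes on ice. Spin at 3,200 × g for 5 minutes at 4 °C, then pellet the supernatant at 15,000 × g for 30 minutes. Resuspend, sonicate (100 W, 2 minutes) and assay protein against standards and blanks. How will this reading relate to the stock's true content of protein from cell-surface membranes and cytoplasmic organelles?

The assay counts all protein in the resuspended pellet, so the issue is how much comes from something other than surface membranes and cytoplasmic organelles, and whether it responds like the standard. Mitochondria, lysosomes and endoplasmic reticulum belong within the stated quantity. Membrane discarded in the first pellet or final supernatant lowers the yield, but does not bias measurement of what remains.

Nuclear carryover is one possible addition. However, 3,200 × g for 5 minutes is ample to sediment nuclei, large nuclear fragments and unbroken cells. Freeze-thawing may damage some nuclei, but chromatin remains largely aggregated at physiological salt, and sonication comes only after its removal. A large error would require extensive fine fragmentation before the first spin, which is unlikely with this treatment.

Soluble protein is another, since the pellet is not washed. As a rough example, retaining 10 µL from 2 mL carries over 0.5% of the cytosol. If soluble protein is ten to twenty times as abundant as pelleted protein, this adds 5 to 10%, with some further contribution from trapped cytosol and attached cytoskeleton. Blanks do not subtract it, and it recurs across batches, but it is unlikely to dominate.

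The sample also differs from an albumin standard in containing lipid and membrane-embedded proteins. Scattering, reagent access and amino acid composition do not cancel against a buffer blank. Sonication and dilution reduce the first two, leaving an ordinary calibration uncertainty of roughly 10 to 20%. The much larger lipid load of the liposomes has not yet been added.

The reading should therefore be a reasonable estimate of the stock's combined surface-membrane and organelle protein, probably slightly high, and adequate for setting a coating ratio. It does not specify the share from the cell surface alone.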